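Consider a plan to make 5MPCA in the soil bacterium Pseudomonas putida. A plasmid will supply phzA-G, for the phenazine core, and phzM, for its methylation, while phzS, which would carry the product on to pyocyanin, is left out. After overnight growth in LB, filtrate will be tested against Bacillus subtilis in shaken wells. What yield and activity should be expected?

The design stops a pathway early and expects the last compound to remain. Shortened pathways need not behave so neatly, because enzymes can depend on their partners and hosts can consume unfamiliar products. In P. aeruginosa, disrupting phzS can leave little 5MPCA in the supernatant. Either explanation might apply, and neither is proven. This plan is exposed to both, having no PhzS and a Pseudomonas host. Low yield is thus a reasonable suspicion, and healthy Bacillus growth could be misread as resistance.

No firm prediction is possible, especially as laboratories report mixed results even for P. aeruginosa. Settle it by positive-mode LC-MS at m/z 239.0815. For comparison, prepare E. coli K-12 expressing phzA-G, phzM and a phzS that is retained but frameshifted at nucleotide 998, a combination that can give 5MPCA-rich medium. Grow it overnight at 30 °C, keeping selection if the target tolerates the antibiotic. Use whichever filtrate proves to contain the compound, and enhance its activity with 5 mM dithiothreitol, added just before use and also tested alone and in control filtrate.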